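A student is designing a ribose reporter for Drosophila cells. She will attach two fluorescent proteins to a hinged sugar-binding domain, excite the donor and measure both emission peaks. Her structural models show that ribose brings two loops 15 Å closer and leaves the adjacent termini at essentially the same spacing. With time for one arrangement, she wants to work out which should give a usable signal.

Most people would choose the loops, since transfer efficiency, E = 1/[1 + (r/R0)^6], falls with separation r. However, R0^6 is proportional to the orientation factor κ². At fixed r, therefore, E/(1 − E) is proportional to κ², which spans 0 to 4. Rotation alone can produce a signal. Meanwhile, bulky insertions may prevent the predicted loop movement, even where dyes fit.

She should therefore use the termini, cross all native and circularly permuted fluorophores to sample angles, and keep pairs whose peaks move oppositely with ribose. The mechanism is plausible but unproven, so her spectra must decide.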